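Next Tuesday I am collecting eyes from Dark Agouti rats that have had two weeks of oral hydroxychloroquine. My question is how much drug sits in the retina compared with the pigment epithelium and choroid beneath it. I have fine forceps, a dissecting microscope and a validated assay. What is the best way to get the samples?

Fix each eye for 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature, having drawn any fluids before removing it. Then blot it, open it at the limbus, remove the lens and vitreous, and ease the firmed retina away. Unfixed retina tends to bring along pigment, which holds so much hydroxychloroquine that traces can multiply your reading.

Expect little drug to escape from pigmented eyes. Evidence is sparse, however, so compare a fixed eye with its fresh partner in a few rats, assaying the posterior wall unseparated.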